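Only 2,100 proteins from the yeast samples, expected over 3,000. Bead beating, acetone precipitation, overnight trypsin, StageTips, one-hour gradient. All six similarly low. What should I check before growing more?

My first suspect is an acetone pellet that never fully redissolved, followed by incomplete lysis. Check the instrument first, though, because that is quickest and would also affect all six equally. Run your usual HeLa or yeast standard on the same gradient. If it is low too, sort out the LC-MS and reinject.

If the standard is fine, assay the peptides and look at total signal and missed cleavages, then work through these:

- The pellet may have stayed insoluble, especially if it was overdried or taken up in plain buffer. Heat any leftover material in SDS and look for protein on a gel. Next time, air dry for only a few minutes, dissolve in 8 M urea or 1% deoxycholate, and reduce and alkylate. Dilute urea below 2 M for trypsin.
- The cells may not have broken. Check leftover debris under a microscope, aiming for at least 80% breakage. Use 0.5 mm glass or zirconia beads for six to eight 45-second rounds, with ice between, in a denaturing buffer.
- Digestion may be poor if more than about 25% of peptides have missed cleavages. Confirm the pH is near 8, and redigest with fresh trypsin at 1:50 plus Lys-C at 37 °C.
- The StageTips may have lost peptides, which would give weak signal despite a good digest. Load below pH 3 with no organic solvent, and stay under roughly 5 to 10 µg per disc. Re-extract the flow-through if you kept it.

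Strong signal with few identifications points elsewhere. Look for polymer peaks spaced 44 Da apart, and check the database and alkylation setting. An open search will reveal unexpected modifications, including those from residual acetone.

You may not need new cultures if you still have lysate or the bead-beating debris. Heat one sample in SDS, clean it up by SP3 or S-Trap, and inject your usual load, typically 0.5 to 1 µg on nanoflow. If that clears 3,000, do the rest the same way.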